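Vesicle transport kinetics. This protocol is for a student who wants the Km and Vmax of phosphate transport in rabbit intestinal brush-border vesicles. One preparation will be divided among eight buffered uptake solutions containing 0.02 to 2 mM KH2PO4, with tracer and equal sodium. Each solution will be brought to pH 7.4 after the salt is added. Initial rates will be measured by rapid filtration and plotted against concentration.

The usual approach reads the curve as phosphate dependence, which can mislead when KH2PO4 also changes acidity.

1. Ask whether diets are being compared. Dihydrogen salts add acid to food that NaCl controls lack, and such food can raise rat intestinal uptake. Laboratories differ on this, so feeding studies need their own check against pH-matched diets.
2. Note when pH is set. Here it is adjusted after the salt goes in, so acidity is constant.
3. Note the source of the vesicles. One preparation means one dietary history.
4. Fit Km and Vmax as usual, and report the curve as phosphate dependence.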